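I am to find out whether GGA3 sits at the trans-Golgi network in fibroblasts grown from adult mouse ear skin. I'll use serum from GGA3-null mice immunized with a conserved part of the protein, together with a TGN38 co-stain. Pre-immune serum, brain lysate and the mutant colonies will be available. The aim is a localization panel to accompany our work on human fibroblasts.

The cells worry me first. Human fibroblasts express GGA3 well, but mouse dermal fibroblasts have little or none that can be detected, and plenty of GGA1. This kind of serum also binds GGA1 on denaturing blots, even in brain, although the immunized mice make GGA1 themselves. Why tolerance allows that is unknown. Binding in fixed cells isn't established, but if it occurs, my whole panel could be showing GGA1.

TGN38 won't help me choose, since both proteins occupy that compartment. Blank pre-immune staining won't either, because that bleed precedes the antibodies in question.

I'll therefore begin by running my actual ear cultures beside brain and probing for GGA1, GGA2 and GGA3. I'll use 25 µg of lysate with 2–8 ng of purified standards, adjusting the range to bracket the bands so that I can compare amounts.

I also need each band's identity. In brain, the one missing from the GGA3 knockout is GGA3. One that stays there, drops in a GGA1 heterozygote and is absent from the GGA1 knockout is GGA1. Provided they separate, I can keep using the serum for blots.

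Even a tidy blot won't excuse me from the main test. I'll grow matched wild-type and GGA3-null ear fibroblasts and process their coverslips identically. Golgi signal in the nulls cannot be GGA3. Knockdown is my reserve option, since leftover protein muddies the answer. In either case, I'll confirm by blot that GGA1 and GGA2 hold steady, or dimming could just reflect a lost paralog.

Should GGA1 binding interfere, I'll try adsorbing the serum against purified GGA1 and repeat everything to find out whether that worked. Should GGA3 be undetectable, I'll try the human fibroblasts, with the same controls.

The panel gets a GGA3 label only if the staining vanishes in nulls that keep their paralogs. Short of that, I'll report any Golgi signal as serum labeling that may come from GGA1.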